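A hasty reader, seeing that the fraction of antibody-labelled spots lying at synapses holds steady on dilution, would conclude that the weaker stain is just as good. In fact it misses many synapses. Synaptic and other spots vanish together, possibly because of image processing. In general, a fraction cannot reveal what its separate parts are doing.

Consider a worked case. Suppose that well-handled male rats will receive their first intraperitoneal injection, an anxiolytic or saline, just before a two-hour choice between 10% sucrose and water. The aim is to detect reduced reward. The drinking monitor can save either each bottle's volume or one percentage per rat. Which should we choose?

This percentage also has a total that can move, and a moving total can create changes as well as conceal them. Sucrose corresponds to the synaptic spots and water to the others, but here only one part may shift. In mice, an unfamiliar injection can raise water intake while sparing sucrose, probably through stress. If rats do likewise, lower preference would be misread as reduced reward.

Save the volumes, and check by comparing saline sessions with three or four uninjected ones. If water rises, inject saline before sessions on consecutive days, which should bring it down. Begin the drug only when water intake on injected days is back within its uninjected range.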